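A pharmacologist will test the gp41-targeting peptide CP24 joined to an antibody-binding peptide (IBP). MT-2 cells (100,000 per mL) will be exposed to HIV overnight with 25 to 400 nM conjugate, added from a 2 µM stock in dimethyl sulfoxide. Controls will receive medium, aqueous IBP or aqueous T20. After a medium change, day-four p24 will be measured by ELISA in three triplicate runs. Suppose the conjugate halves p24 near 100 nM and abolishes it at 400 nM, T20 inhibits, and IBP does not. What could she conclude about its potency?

The obvious reading is that the conjugate inhibits HIV with an IC50 near 100 nM, with T20 confirming that the assay works and IBP showing that the added peptide is inactive alone.

However, the stock is only 2 µM. Reaching 100 nM takes a 1 in 20 dilution, leaving 5% dimethyl sulfoxide, and 400 nM leaves 20%. Even the lowest dose carries 1.25%, whereas cell assays usually stay at or below roughly 0.5%. Overnight, 5% would substantially stress MT-2 cells, and 20% would kill nearly all of them. Damaged or dead cells make little p24, and changing the medium will not restore them. The solvent alone could therefore produce this curve in all three runs, and none of the aqueous controls would reveal it.

She cannot assign a potency from these data, although the conjugate may well be active. She needs to repeat the assay with an aqueous or much stronger stock (400 µM gives 0.1% solvent at the top dose), matched vehicle in every well, and a parallel viability measurement.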